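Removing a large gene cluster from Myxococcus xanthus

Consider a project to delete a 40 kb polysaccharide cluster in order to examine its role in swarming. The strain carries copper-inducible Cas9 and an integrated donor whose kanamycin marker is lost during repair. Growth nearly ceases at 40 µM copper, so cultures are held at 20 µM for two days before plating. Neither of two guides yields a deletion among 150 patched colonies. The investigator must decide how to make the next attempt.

Change the induction before changing the guides or their promoter. The 40 µM limit describes growth under continuous Cas9 expression, and staying below it can leave too little Cas9 for weak guides. Cells can survive a much higher dose for one generation.

Grow the strain for about 48 hours at 30 °C with selection and no added copper. Wash, then incubate for four hours in fresh medium containing 200 µM copper and no kanamycin. This is five times the arresting dose, yet below the roughly 500 µM that wild-type cells tolerate. Plate in soft agar without copper or kanamycin for five to seven days. Patch with and without kanamycin, and verify sensitive colonies by sequencing a PCR product primed outside the homology arms.

A rescued guide may edit only around one colony in a hundred. Screening 3/p colonies gives a 95% chance of success at frequency p, so allow about 300. These settings are not proven optima. Check survival and deletion frequency at a few doses against uninduced and 20 µM cultures.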